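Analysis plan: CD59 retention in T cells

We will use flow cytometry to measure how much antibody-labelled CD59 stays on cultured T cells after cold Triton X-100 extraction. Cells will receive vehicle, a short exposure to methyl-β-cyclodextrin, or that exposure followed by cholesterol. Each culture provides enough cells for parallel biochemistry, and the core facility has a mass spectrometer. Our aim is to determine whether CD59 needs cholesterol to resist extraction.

The natural first choice is to run a cholesterol kit and accept restored fluorescence after add-back as confirmation. Neither identifies what was extracted. Gentle cyclodextrin exposure can abolish a protein's detergent resistance while reducing phosphatidylcholine and sphingolipids, with no apparent change in bulk cholesterol. Loading cholesterol may still restore resistance by reordering the depleted membrane. A cytometer shares this ambiguity with a gradient, so our interpretation will rest on a broader lipid analysis.

1. We will run vehicle, treated, add-back and time-matched recovery arms in at least three independent experiments. The recovery arm will reveal any reversal that needs no added cholesterol.
2. We will wash and homogenize parallel samples without detergent, clear the nuclei and collect membranes at 100,000 × g for one hour. We will assay protein and cholesterol, and blot total CD59 and flotillin to detect outright loss.
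3. For every arm, we will quantify phosphatidylcholine and sphingolipids in chloroform and methanol extracts by mass spectrometry with internal standards.
4. We will normalize each lipid to milligrams of protein and calculate loss as 1 − treated/vehicle. Shares of total lipid are insufficient because removing one class inflates the rest.
5. We will perform cytometry at the planned dose even if cholesterol is unchanged. Retention will be background-corrected fluorescence after detergent divided by that without detergent.

We will regard cholesterol loss as a supported cause only if it alone declines and add-back normalizes both cholesterol and retention. Otherwise, a rescued effect will be described as cyclodextrin-sensitive and reversed by cholesterol loading. Cholesterol overshoot or persistently low levels of other lipids will be flagged as possible compensation. Inhibiting cholesterol synthesis will provide an independent test.

Reported extraction patterns are mixed, and cholesterol often does fall substantially, so we will establish the pattern in these cells. Bulk measurements may also miss losses confined to the cell surface.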